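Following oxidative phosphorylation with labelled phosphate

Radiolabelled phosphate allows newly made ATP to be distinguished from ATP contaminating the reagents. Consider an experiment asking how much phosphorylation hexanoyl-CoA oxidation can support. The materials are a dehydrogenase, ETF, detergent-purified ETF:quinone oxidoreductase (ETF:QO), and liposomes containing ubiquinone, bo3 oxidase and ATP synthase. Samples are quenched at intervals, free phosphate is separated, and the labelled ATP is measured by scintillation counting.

Net ATP synthesis requires a membrane that retains protons, whereas electron transfer does not. ETF:QO added to completed vesicles can therefore oxidize ETF while depressing the counts, probably through leakage, at approximately 0.5 µM or more. Instead, mix ATP synthase, bo3 oxidase and ETF:QO with liposomes in 0.5% cholate, and only then desalt. Score gramicidin-sensitive incorporation alone. The NADH dehydrogenase NDH-2 can be added afterwards at 1 µM, but tolerance is specific to each enzyme. Because the threshold is poorly established, check it by titrating ETF:QO into NADH-driven vesicles.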